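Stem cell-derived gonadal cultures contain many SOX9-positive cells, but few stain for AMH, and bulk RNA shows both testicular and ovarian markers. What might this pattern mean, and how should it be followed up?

Most likely these are immature or incompletely committed supporting cells. AMH comes on after SOX9, and bipotential progenitors express genes from both programmes. Alternatively, you have separate Sertoli-like and granulosa-like populations, which bulk RNA averages together, or other cells, since SOX9 also marks PAX8-positive supporting-like cells and kidney, cartilage and neural progenitors.

Co-stain SOX9 with NR5A1, GATA4, FOXL2, PAX8 and AMH at two or three time points. Include fetal testis and ovary controls, and check AMH by qPCR, since secreted protein can stain weakly.

SOX9 cells with NR5A1 and GATA4 but little AMH or PAX8 suggest immaturity, so culture longer. FOXL2 in the same or neighbouring cells suggests unresolved or mixed fate, so inhibit WNT, which promotes ovarian fate. For XY mouse cells on the ovarian somatic cell protocol, add 20 µM IWR-1 from day 4, keep BMP4 and FGF9 unchanged, and recheck AMH around day 8. This is unproven in human cells. SOX9 without gonadal markers means revisiting early mesoderm patterning. If staining remains ambiguous, use single-cell RNA sequencing against a fetal gonad reference.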